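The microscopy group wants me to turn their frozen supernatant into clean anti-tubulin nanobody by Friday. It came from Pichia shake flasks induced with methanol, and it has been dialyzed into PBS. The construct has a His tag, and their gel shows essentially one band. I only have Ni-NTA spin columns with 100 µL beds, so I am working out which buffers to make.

One band does not rule out Pichia's yellow pigment, which can stay attached to a nanobody despite salt and imidazole. Between my imidazole wash and elution, I will spin through 2 mL of buffered 1% lauryldimethylamine N-oxide (LDAO), followed by 3 mL without detergent, refilling as needed. That makes 20 and 30 bed volumes. Our Triton X-100 would achieve nothing. The color should leave while the protein stays, but this is not widely tested, so I will compare yield, binding and 350–500 nm absorbance against a column given no LDAO.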